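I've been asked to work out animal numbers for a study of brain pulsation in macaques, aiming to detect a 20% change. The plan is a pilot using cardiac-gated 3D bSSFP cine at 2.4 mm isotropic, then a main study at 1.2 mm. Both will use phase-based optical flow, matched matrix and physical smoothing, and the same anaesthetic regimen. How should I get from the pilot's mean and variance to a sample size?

Anaesthetic differences would normally bother me, but the regimen is shared.

I would, though, be carrying numbers from one sampling scale to another, with a tool that judges movement by changing brightness. Coarse samples pool different materials, and such a tool may count their signal fluctuations as distance. I can't assume that the pilot errs on the low side.

In a small brain, many 2.4 mm voxels will hold both tissue and cerebrospinal fluid. If that raises the mean, my 20% target becomes too large in millimetres, and I could book too few animals. The variance might shift too, in a direction I can't predict.

In human brain cine, voxels over about 1.8 mm can inflate these estimates regardless of matched matrix and smoothing, probably through partial volume. For macaques that is only a suspicion, and the limit may differ. I'll ask for the pilot at 1.2 mm, with repeat scans, and calculate numbers from that. If the team wants to keep 2.4 mm, I'll first need the same animals scanned at both sizes, with agreement within scan-rescan variability.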